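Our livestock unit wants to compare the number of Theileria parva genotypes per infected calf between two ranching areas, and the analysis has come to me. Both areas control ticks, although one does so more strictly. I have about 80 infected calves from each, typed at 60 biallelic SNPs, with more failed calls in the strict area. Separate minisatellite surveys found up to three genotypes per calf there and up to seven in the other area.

My first instinct was to give both areas the same ample maxCOI in THE REAL McCOIL's categorical method. But where transmission is low, spare headroom can turn single-genotype samples into very high estimates despite a complete absence of heterozygous calls. Missing calls and an excess of minor alleles are warning signs, so the strict area could look worse than it is.

What I should hold constant is the rule, which is to use the highest count credibly supported by independent local typing. I will fit the areas separately with caps of 3 and 7, starting M0 at 2.

For every calf, I will record missing, heterozygous and homozygous minor-allele fractions, and distrust high counts with little heterozygosity. Then I will vary caps and starting values, treating jumps in homozygous calves as artifacts and lifting a cap if calves reaching it show heterozygosity supporting more genotypes.

This reasoning comes from malaria simulations, and unequal caps could themselves create a difference, so I will report whether the contrast survives those reruns.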